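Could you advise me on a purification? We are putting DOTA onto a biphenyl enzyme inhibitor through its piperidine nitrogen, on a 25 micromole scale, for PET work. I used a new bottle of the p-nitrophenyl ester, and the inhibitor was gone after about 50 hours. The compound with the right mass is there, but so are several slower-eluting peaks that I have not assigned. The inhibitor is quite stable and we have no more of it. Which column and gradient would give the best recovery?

Your recovery probably depends more on what you do before the column. Those slower peaks may be your conjugate with p-nitrophenyl groups on its chelator arms. Any gradient would discard them, whereas heat turns them into the compound you want. Here is my plan.

First, leave the mixture basic and in its solvent. In your existing data, look for species 121.02, 242.04 and 363.06 Da above the conjugate, or half those offsets for doubly charged ions. Their abundance may change from bottle to bottle, and without them you can purify directly.

Second, if they are present, warm a tiny portion to make sure your irreplaceable inhibitor holds up, then stir the whole reaction at 70 °C for 3 hours.

Third, cool a sample and verify that the product has grown at their expense. That comparison is your best guide to the benefit, which has not been well quantified. Give leftovers more time, with hourly analysis, unless you see decomposition.

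Finally, evaporate and use an ordinary C18 water/acetonitrile gradient with 0.1% TFA. Lyophilize fractions that reach 95% purity without adducts or metal complexes.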